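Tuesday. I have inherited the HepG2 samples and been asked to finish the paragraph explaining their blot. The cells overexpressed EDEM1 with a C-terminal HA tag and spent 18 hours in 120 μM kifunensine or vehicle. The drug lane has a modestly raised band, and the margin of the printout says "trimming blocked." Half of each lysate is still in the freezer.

A quick write-up would assign the whole rise to mannose, yet EDEM1 treated this long can lag behind its control with the N-glycans gone. It sheds its signal sequence slowly, and an uncleaved one would add a few kilodaltons, just as mannose could. Measuring the rise more carefully won't help me.

That behavior is thinly documented, so I'll test it here. I'll denature both lysates and run each with and without PNGase F, digests in neighboring lanes, checking that digestion finished. A closed gap means N-glycans. A surviving gap means something else contributes, and I'll offer signal retention only as a possibility.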